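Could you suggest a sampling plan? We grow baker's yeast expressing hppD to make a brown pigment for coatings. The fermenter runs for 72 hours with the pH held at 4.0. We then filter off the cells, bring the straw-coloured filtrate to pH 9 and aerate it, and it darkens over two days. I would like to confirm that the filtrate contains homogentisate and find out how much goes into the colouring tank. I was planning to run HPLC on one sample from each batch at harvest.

The natural first choice is a single sample at harvest, and here that is correct.

A late sample misleads when homogentisate is turning into pigment during growth, as it does in neutral or alkaline aerated broth. The free compound can then be nearly gone while colour is still building, so you have to catch the first browning. Your fermenter stays at pH 4.0, where homogentisate oxidizes very slowly, and browning begins only when you add base. There is no onset to chase during the run, and the harvest is exactly the material you want to measure.

1. Take your sample at 72 hours, before the pH adjustment.
2. Centrifuge it at 16,000 × g for 10 minutes. Add 100 µL of glacial acetic acid to each mL of supernatant, centrifuge once more and keep it at −20°C.
3. Make a threefold dilution in 10 mM acetic acid and filter it at 0.45 µm.
4. Prepare fresh homogentisate standards in the same diluent, covering the range you expect. Include a medium blank to reveal interfering peaks.
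5. Load 20 µL on a 4.6 × 250 mm, 5 µm C18 column, running 90% 10 mM acetic acid and 10% methanol at 1 mL/min.
6. Read at 290 nm. Expect the peak at around 8.7 minutes, but let your standard set the retention time.
7. Verify its identity by adding standard to a portion of the sample, which should enlarge the same peak. Alternatively, look for m/z 167 by negative-ion electrospray.
8. Read the concentration from your calibration line and multiply by 3.3 to cover the acid addition and dilution. If the peak exceeds your highest standard, dilute further and include that factor.

Multiply the corrected concentration by the filtrate volume to obtain the amount entering the tank. You can go ahead with one harvest sample per batch.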